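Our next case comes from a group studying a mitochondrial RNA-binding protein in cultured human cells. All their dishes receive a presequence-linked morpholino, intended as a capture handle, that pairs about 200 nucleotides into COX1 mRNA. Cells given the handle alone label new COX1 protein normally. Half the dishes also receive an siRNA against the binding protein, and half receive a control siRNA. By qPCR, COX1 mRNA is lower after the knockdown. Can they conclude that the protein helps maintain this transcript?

Before answering, recall when a morpholino can lower this RNA by itself. If it covers the 5′ end and blocks translation in cultured human cells, COX1 mRNA can drop fast and far, although the reagent cuts nothing. You don't see that in isolated mitochondria, and you don't see it with an internal binding site. The proposed trigger is impaired translation, but the evidence is mixed. Depending on the laboratory, ribosome inhibitors push this message down, push it up or leave it alone, and we don't know why. Transcripts also differ, so anyone using a blocker should check their own target's RNA and confirm silencing by labeling new protein.

Now, where does this handle sit? It is 200 nucleotides in, and COX1 synthesis is normal. There is no translation block from the morpholino, so we analyze the knockdown in the ordinary way.

First, confirm that the siRNA depleted the binding protein. Second, check that the primers amplify efficiently and that reactions without reverse transcriptase show negligible signal, since mitochondrial DNA would amplify too. Third, subtract the Ct of a stable nuclear reference from the COX1 Ct in each sample. That gives you ΔCt. Fourth, subtract the mean control ΔCt from the knockdown ΔCt to get ΔΔCt, and calculate fold change as 2^(−ΔΔCt). One extra cycle means about half as much RNA.

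Fifth, measure several other mitochondrial transcripts and mitochondrial DNA copy number, to learn whether the effect is confined to COX1 and whether there are simply fewer genomes. Finally, repeat with independent cultures and a second siRNA or a rescue, as you would for any knockdown.

If the decrease survives those routine checks, the straightforward reading is right. The protein helps maintain COX1 mRNA, and the group needs no correction for the handle.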